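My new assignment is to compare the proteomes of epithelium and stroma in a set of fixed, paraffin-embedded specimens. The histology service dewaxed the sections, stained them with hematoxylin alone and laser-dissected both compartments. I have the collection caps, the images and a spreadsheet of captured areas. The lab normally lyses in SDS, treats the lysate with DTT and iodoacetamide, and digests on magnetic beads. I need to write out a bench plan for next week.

The only dye on these sections is hematoxylin, a nuclear stain. That matters because the staining decides when I reduce and alkylate. With full H&E, doing so in the lysate can sacrifice most of the peptide yield, probably through eosin, and the protein should be washed on beads first. These sections never met eosin, and nuclear staining by itself does not produce that loss. I will keep our normal SP3 sequence.

On the first day, I will spin the tissue down from the caps, then extract and reverse the crosslinks in 2% SDS with 300 mM Tris at pH 8. After clearing the lysate, I will bring it to 10 mM DTT and hold it at 50 °C for 45 minutes. Once it is cool, I will add iodoacetamide to 20 mM and leave it covered from light at 22 °C for another 45 minutes.

These are microdissected samples, so 200 µg of beads per tube is appropriate. Binding takes 2.5 volumes of acetonitrile and 10 minutes of shaking. With the tubes on the magnet, I will draw off the liquid and rinse twice in 70% ethanol and once in acetonitrile. The beads then go into 80 µL of 50 mM ammonium bicarbonate with one part trypsin to fifty parts protein, and stay at 37 °C overnight.

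On the second day, I will repeat the trypsin addition and wait four hours. A peptide clean-up will deal with any SDS carried through. Formic acid goes in first, to 1%, since that helps recovery, followed by acetonitrile to 95%. After 10 minutes of binding and an acetonitrile rinse, I will elute with 2% DMSO.

Finally, I will quantify the peptides by fluorescence, log the yields against captured area and submit equal amounts of epithelium and stroma for analysis.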